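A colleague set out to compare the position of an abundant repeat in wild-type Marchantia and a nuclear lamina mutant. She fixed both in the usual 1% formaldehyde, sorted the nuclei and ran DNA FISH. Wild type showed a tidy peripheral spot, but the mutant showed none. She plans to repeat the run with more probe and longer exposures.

She should lower the formaldehyde first. Routine fixation can hide even an abundant repeat in just the mutant, so her good wild-type slide does not validate the preparation. I would restart at 0.1%, with 0.3% and 1% alongside, treating both genotypes for the same time at the same temperature. That check matters because support for 0.1% is qualitative and covers one repeat. She should measure position at a shared concentration where both genotypes have intact nuclei and high, comparable detection, and where wild type keeps its peripheral spot.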